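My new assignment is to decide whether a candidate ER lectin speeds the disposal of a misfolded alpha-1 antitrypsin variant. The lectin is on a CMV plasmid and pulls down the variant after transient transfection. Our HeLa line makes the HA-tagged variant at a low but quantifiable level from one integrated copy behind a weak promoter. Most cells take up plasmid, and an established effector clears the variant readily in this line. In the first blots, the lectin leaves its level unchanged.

Binding without loss makes me think about substrate load. When a substrate is transiently expressed from CMV, it can stay stable beside plenty of effector, probably because the endogenous degradation machinery is full. In that situation I would weaken the substrate's promoter and settle its level before touching the effector.

Here, though, the substrate comes from a single weakly expressed copy, and its ready clearance by another effector shows that capacity is available. CMV drives only the lectin. I have no reason to rebuild anything, so I will finish the ordinary experiment.

1. I will seed equal numbers of cells and transfect a few doses of lectin plasmid, making total DNA equal with empty vector. Empty vector alone will be my baseline, and the established effector will be my positive control.

2. I will treat a matching line in parallel, expressing an unrelated HA-tagged protein from the same vector, to catch general effects on expression.

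3. I will blot for HA within the linear range and confirm that the lectin is made. Loss seen only at the highest dose will need caution, since excess effector can act on proteins it normally spares.

4. For each dose, I will divide the variant's signal with lectin by its baseline signal. Dividing that by the same ratio for the unrelated protein gives the fraction remaining.

5. I will run a pulse-chase, because a steady total can conceal changes in the fate of new protein. I will also collect the medium and the insoluble pellet, so that secretion or aggregation is not counted as destruction.

6. I will repeat the work with independent transfections.

If the fraction stays near one and the chase matches empty vector while the positive control works, I will accept the plain reading. The lectin binds this variant but does not detectably accelerate its degradation in these cells.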